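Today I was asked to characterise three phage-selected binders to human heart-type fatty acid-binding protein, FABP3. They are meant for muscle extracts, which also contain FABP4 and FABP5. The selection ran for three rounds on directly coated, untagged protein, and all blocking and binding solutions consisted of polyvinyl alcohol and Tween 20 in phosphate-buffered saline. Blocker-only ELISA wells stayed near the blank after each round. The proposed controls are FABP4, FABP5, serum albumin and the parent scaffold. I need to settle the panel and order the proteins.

Binders like these emerge from repeated capture and amplification, so their specificity reflects everything they met in the wells. When the blocker is milk or serum, that can include a relative of the target. Clones recognising the relative may persist despite depletion, and it then becomes the first control to buy.

Here the blocker was polyvinyl alcohol with Tween 20. My list of blocker proteins is empty, so there is no relative to find by either sequence or fold. The blocker-only wells also give me nothing to chase. The relatives that matter are those in the muscle extracts, and the proposed panel already covers them. I will go ahead with it.

1. I will order purified FABP4 and FABP5, along with fresh FABP3 and serum albumin as the unrelated control. If there is a spare position, I will add an unrelated protein with a charge similar to that of FABP3.

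2. I will titrate each clone against all three FABPs in twofold steps from about 0.08 to 10 µM, extending downward if the responses saturate. The unrelated proteins need only the top concentration.

3. I will run the unselected parent scaffold against the same panel, which will tell me whether any binding was acquired during selection.

4. I will keep one assay orientation and one fitting model, then calculate Kd(FABP4)/Kd(FABP3) and Kd(FABP5)/Kd(FABP3) for each clone. Ratios near one mean no discrimination, while large ratios favour the target.

5. I will mark any Kd above my highest concentration as approximate. If the binders form oligomers and the surfaces are densely coated, I will call the affinities apparent.

Binding to another FABP with the remaining controls negative would suggest a shared epitope, whereas binding to albumin would suggest stickiness. The order can go out this afternoon as proposed.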